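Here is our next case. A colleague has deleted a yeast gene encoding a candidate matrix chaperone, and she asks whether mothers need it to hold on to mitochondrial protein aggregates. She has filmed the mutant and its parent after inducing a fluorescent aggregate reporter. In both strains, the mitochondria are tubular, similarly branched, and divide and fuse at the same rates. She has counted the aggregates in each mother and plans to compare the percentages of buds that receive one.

Those percentages arise as mitochondria carry aggregates into buds, so organelle shape can influence them. Remember when that causes trouble. Deleting DNM1 leaves fusion unopposed, and the resulting nets gather aggregates and can disguise poor retention. There you would turn to tubular dnm1Δ fzo1Δ cells. But look at her movies. Both strains have the same tubules and dynamics, so there are no nets to control for. Her single knockout answers her question. She should compare the percentages across independent cultures as planned, checking them at matched starting aggregate counts.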